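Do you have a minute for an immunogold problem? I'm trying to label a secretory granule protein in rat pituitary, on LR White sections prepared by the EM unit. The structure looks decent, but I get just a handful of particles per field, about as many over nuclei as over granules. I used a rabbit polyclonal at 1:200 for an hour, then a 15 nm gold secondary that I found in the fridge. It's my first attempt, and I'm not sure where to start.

Equal counts over nuclei and granules mean you are seeing only background, so the job is to gain signal. I would suspect the old gold conjugate first, followed by too little primary. Pituitary granules generally label well in LR White.

- Check that the conjugate is anti-rabbit, in date and has never been frozen. Ideally, borrow a working 10 nm one, which also labels more densely than 15 nm.
- Try the primary at 1:20, 1:50 and 1:200 overnight at 4°C in a humid chamber. Only epitopes at the section surface are accessible, so you often need ten times the concentration used for light microscopy.
- Ask the unit how the tissue was processed, since osmium, strong glutaraldehyde and hot curing can all damage epitopes. Ten minutes in citrate buffer, pH 6, at about 95°C may recover some labelling.

For the next run, use fresh sections on nickel grids. Float them on drops of 50 mM glycine for 15 minutes, then 1% BSA in PBS for 30 minutes, then primary. Wash five times and apply gold at about 1:25 for an hour. Wash again, fix in 1% glutaraldehyde for five minutes, rinse thoroughly in water and contrast lightly so the gold shows against dense granules. Keep the grids wet throughout labelling.

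Include a no-primary grid and, if you can borrow one, a proven rabbit antibody against growth hormone, tested with both old and new gold. If only the new gold works, you have found the fault. If growth hormone labels but your protein does not, the problem is your primary or its epitope. Scan plenty of cells, because your protein may be confined to one cell type.

If it stays blank, try immunofluorescence on semithin sections from the same block. A positive result means the epitope survived and the gold method needs more work. Otherwise, ask for tissue fixed in 4% formaldehyde with 0.1% glutaraldehyde and no osmium, or for Tokuyasu cryosections.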